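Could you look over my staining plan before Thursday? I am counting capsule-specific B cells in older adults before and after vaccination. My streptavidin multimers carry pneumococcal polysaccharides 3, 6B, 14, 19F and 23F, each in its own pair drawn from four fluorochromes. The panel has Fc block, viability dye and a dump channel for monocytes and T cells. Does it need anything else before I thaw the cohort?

None of your five pneumococcal capsules contains sialic acid, and that settles the main design question. Sialylated probes, such as group B Streptococcus capsules, can stain unrelated B cells, apparently through Siglecs. Those cells get past dump, decoy and dual-colour gates, which is why such panels call for anti-Siglec-9. Your probes lack the ligand, so go ahead without that antibody.

Build each colour separately at a 4:1 molar ratio of polysaccharide to streptavidin, quench with 28 µM biotin, and spin out aggregates at 2,500 × g for five minutes. Do your viability and Fc block step, then the surface stain, allowing 20 minutes on ice and a wash for each. Keep one aliquot free of multimers, and stain the others at about 5 µg/mL for 30 minutes on ice before washing.

Read the results in the usual way, accepting B cells with the correct pair and no additional probe colour. Use the leftover pair to judge background, and confirm specificity by competition with unmodified polysaccharide. You can then compare the two visits directly.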